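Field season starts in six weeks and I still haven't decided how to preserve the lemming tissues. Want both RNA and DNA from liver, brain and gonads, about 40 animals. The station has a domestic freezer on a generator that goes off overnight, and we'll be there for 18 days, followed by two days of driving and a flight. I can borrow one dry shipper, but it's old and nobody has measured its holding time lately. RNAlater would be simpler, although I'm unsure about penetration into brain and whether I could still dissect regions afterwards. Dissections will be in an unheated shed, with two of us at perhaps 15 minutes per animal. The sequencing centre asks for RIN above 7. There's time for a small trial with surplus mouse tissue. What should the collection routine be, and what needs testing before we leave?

I'd use RNAlater and dissect brain regions fresh, since they're harder to distinguish afterwards.

1. Kill one animal at a time, with one person taking brain and the other gonads and liver. Aim for ten minutes, and record times.
2. Put duplicate pieces under 5 mm thick (brain 2 to 3 mm) into prefilled tubes with ten volumes of RNAlater. Nick the testis capsule. These yield DNA too.
3. Keep them near 4°C in a cool box, unfrozen for the first night. They last about a month, so use the freezer just for ice packs. Travel chilled, then drain and store at -80°C.

Start the mouse trial this week, mimicking all 21 days plus a warm travel day, then check each tissue's RIN. Meanwhile, charge the shipper and weigh it daily. Take it for duplicates only if it should hold for 25 days or more.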